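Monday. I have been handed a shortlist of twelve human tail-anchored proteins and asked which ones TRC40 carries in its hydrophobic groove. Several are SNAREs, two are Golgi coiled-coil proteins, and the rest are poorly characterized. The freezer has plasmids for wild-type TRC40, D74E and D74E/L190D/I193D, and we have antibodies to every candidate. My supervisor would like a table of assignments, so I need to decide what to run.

My first thought is to discard anything that still binds L190D/I193D. But two aspartates make a negative patch, and that altered groove may accept some segments. It loses ordinary clients yet retains or enriches golgins with a central transmembrane histidine. I could throw away real clients.

So I will start with the transmembrane residues. Mean Kyte–Doolittle hydropathy near or above Sec61β's 2.05 favors trapping, with exceptions. Separately, I will flag central histidines as predicting retention. Extending that to lysine or arginine is untested. Backup pathways will not help me predict, since Sec61β has them and still needs the groove for trapping.

The essential addition is the opposite-charge construct, D74E/L190K/I193K. I will express it alongside empty vector and the three existing plasmids, then immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker. I will divide client signal by bait signal and compare with D74E, looking for gains as well as losses. Any mass spectrometry calls need blots, because real differences can be only about twofold.

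Loss with aspartates will support ordinary groove binding. Retention with aspartates and loss with lysines will suggest charge-sensitive groove binding. Only retention or gain with both will point me toward another mode, perhaps chaperoning.

Next comes immunofluorescence. Trapped clients should turn diffuse, and digitonin washout will show whether that pool is cytosolic. Ordinary clients should recover at least partly with the aspartate mutant, while retained ones may stay diffuse.

Pathway dependence gets its own column. I will deplete TRC40 and WRB together and measure client levels. Trapping without a decrease suggests backup routes, while a decrease without trapping could mean indirect effects or scarce precursor.

The charge explanation is a hypothesis based on three related golgins and overexpressed bait, so I will mutate any flagged histidine before claiming a mechanism. Nor will co-purification alone prove a targeting intermediate.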